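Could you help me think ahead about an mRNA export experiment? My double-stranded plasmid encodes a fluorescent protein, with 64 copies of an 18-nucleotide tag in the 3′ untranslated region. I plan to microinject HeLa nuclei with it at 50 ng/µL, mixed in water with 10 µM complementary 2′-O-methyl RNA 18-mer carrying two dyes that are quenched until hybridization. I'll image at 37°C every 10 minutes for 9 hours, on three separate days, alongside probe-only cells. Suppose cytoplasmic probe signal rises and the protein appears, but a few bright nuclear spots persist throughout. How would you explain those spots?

The first thing I'd consider is whether the plasmid itself lights the probe. For a roughly 6 kb plasmid, your mixture contains about 0.8 µM tag against 10 µM probe, but those tags are already base-paired. Water destabilises the duplex, and supercoiling can allow some strand invasion. However, low salt also hinders probe binding, nothing is heated, and the linked strands of an intact plasmid readily snap back together. Bright spots would require extensive invasion of clustered plasmids, whereas every transcript offers 64 single-stranded sites, so DNA should contribute little.

The dyes could also aggregate or stick to nuclear structures, particularly nucleoli, but that should produce similar spots in your probe-only cells.

If those controls lack spots, I'd read yours as concentrations of tagged RNA, most likely nascent and newly made transcripts at clusters of active plasmids, possibly with some retained in nuclear bodies. Continuing transcription keeps a spot bright while individual molecules leave, so persistence is compatible with the successful export shown by your cytoplasmic signal and protein. Adding actinomycin D once spots have formed would help separate the two, since transcription sites should fade while retained RNA lingers.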